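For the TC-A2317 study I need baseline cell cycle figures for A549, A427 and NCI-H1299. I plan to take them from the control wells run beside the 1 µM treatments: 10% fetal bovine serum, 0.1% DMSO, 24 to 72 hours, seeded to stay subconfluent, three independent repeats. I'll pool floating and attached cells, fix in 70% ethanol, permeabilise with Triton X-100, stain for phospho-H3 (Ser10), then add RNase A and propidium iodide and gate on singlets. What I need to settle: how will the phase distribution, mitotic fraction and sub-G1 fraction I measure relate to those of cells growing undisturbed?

These controls contain 0.1% DMSO, so strictly they are vehicle-treated cells. DMSO can slow growth and cause G1 accumulation, but that generally takes around 1% or more. At a tenth of that, for up to 72 hours, any shift in these lines should be smaller than the variation between repeats. The drug wells contain the same vehicle, so these are also the right comparators.

The rest of the design preserves the population well. Full serum and subconfluent seeding keep the cells cycling asynchronously. Pooling floating and attached cells retains both loosely attached mitotic cells and dying ones. Ethanol fixation preserves the phospho-H3 epitope, RNase removes RNA that would bind propidium iodide, and singlet gating stops G1 doublets from being counted as G2/M.

The measured figures should therefore closely match those of undisturbed, exponentially growing cultures. As rough expectations, G1 will be 45 to 65%, S 20 to 35% and G2/M 10 to 20%, varying by line. Phospho-H3-positive cells with 4N DNA should make up about 1 to 4% of the total, and sub-G1 should be a few percent at most, reflecting ordinary background death.

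I can use these wells as the baseline. I will set the G1 peak separately for each line, since their DNA contents differ, report the mean and standard deviation of the three repeats at each time, and compare each TC-A2317 sample with its time-matched control.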